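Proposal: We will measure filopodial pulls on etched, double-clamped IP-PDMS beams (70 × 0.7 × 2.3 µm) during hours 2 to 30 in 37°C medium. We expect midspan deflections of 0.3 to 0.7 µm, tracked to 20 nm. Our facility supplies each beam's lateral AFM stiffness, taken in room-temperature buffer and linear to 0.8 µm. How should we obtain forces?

Review: Such small movements might seem hard to resolve, but the smallest is fifteen times your tracking error.

Borrowing a calibration is risky when the sensor changes on its way to the experiment. For these beams the consequential change is from air to liquid, which lowers stiffness about sixfold, conceivably by easing shrinkage stress. Your facility measures in buffer, so its figure already includes that drop. In this design the aqueous value carries over to warm medium and holds for about two days, which covers your window.

Take the straightforward route. Measure midspan deflection in the live cultures and multiply by the supplied stiffness, F = kδ. Your deflections lie within the verified linear range, so use the facility's numbers unchanged.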